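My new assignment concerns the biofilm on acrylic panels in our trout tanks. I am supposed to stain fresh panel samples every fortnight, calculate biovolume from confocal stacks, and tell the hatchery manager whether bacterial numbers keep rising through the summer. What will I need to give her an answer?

I'll need a measure of cells besides the images. In drinking-water biofilms on PVC from one chloraminated supply, large clusters can look hollow, and biovolume can miss high cell numbers. Whether trout tanks behave alike is unsettled, so I should allow for a false plateau.

I'll cut each sample in two, image one piece, and sonicate and scrape the other into filtered, chlorine-free water. That suspension gives me total and intact cells by flow cytometry, plus intracellular ATP, all per panel area. Her answer will come from the counts and ATP.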